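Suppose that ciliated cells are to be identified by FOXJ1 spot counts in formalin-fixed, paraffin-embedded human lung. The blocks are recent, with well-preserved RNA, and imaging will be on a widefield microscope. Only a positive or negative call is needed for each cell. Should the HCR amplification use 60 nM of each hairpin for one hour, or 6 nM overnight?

RNA degradation, the familiar concern with paraffin blocks, can be set aside given their quality. The real choice is between two ways of restraining an amplifier in a specimen that has a glow of its own. Ample reagent and ample time together invite target-free signal, but limiting the time also limits how bright each true signal becomes.

Here, 60 nM overnight would risk false spots, probably from excess hairpins sticking or polymerizing unaided. Stopping at an hour reduces that opportunity, but genuine spots may then be lost in lung autofluorescence, and ciliated cells scored as negative.

The better starting point is to lower the concentration and keep the time. Overnight amplification at 6 nM gives spots sufficient to classify lung cells, reportedly with less nonspecific signal than 60 nM overnight, though the gain has not been quantified. Dilute each 3 µM stock 500-fold and incubate for 12 to 16 hours at room temperature in darkness. Confirm the choice against 20 and 60 nM on adjacent sections, all with no-probe controls, retaining the lowest concentration that detects visibly ciliated airway cells.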